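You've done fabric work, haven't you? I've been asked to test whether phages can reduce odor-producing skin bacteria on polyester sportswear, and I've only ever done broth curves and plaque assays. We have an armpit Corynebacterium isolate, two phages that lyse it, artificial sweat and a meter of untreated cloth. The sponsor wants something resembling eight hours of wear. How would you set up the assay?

I haven't done bench work myself, but I'd adapt the ISO 20743 absorption method. Wash, rinse and autoclave 2 cm squares, then add about 10^6 CFU in 50 µL of artificial sweat. Include 0.1% Tween 80 if your isolate needs lipid.

Apply 10^8 PFU of each phage, both together, or buffer, drying them on beforehand if the product is pretreated clothing. Incubate at 33°C, keeping one set humid and letting another dry with sweat added every two hours, since drying will probably limit killing.

Sample triplicates at zero, four and eight hours, on three separate days. Vortex in cold saline with Tween, then pellet and wash before plating to remove free phage.

Pilot untreated cloth first to confirm that the isolate survives. An odor claim will also need blinded sniff testing.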